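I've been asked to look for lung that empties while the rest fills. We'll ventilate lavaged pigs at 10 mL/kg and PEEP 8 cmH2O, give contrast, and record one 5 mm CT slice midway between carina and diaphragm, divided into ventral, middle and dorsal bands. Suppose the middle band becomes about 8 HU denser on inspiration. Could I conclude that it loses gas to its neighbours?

I'd be subtracting two readings without knowing that they describe the same material. Whenever a sample's membership changes, differences between its members get recorded as change over time. In ancient dental plaque, mistaking a sister species for a gum bacterium makes that bacterium seem to have gained virulence genes recently, because older samples hold more of the sister.

My members are layers of lung, which slide towards the tail on inspiration while the scanner stays still. The newcomers come from the hilar side, and I can't deduce their density. In pigs at this level it can rise towards the hila by about 3 HU/mm. Just 4 mm of travel would then add 12 HU, turning a true fall of 4 into my rise of 8. After lavage, the middle band also moves most.

So no, I couldn't. Incoming denser tissue can mask an inspiratory fall, making an observed fall conservative and a small rise suspect. Labs disagree about the gradient, so I'll measure ours from three simultaneous adjacent slices during ventilation, excluding large vessels and bronchi. I'll register expiratory to inspiratory volume scans for each band's caudal travel, and subtract gradient times travel from its observed change. That correction is unvalidated, so I'll claim emptying only if tracked tissue in the volume scans gets denser too.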